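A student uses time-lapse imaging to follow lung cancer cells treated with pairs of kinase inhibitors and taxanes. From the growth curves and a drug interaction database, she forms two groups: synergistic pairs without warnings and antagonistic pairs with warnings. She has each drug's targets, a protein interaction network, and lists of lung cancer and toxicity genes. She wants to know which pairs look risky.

Synergistic, unflagged pairs tend to have smaller shortest-path separation from both disease and toxicity genes than antagonistic, flagged pairs.

**1. Should she treat closeness as risk?**
No. That would tend to condemn her better pairs.

**2. What should she calculate?**
She should run a random walk from each pair's pooled targets with restart probability 0.5, rank the non-seed genes, and test those above the curve's elbow for disease and toxicity enrichment separately. Synergistic pairs should favor disease sets, and flagged pairs general toxicity and liver injury sets.

**3. Where can this still mislead?**
Cardiotoxicity and neurotoxicity scores can remain higher in the unflagged pairs.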